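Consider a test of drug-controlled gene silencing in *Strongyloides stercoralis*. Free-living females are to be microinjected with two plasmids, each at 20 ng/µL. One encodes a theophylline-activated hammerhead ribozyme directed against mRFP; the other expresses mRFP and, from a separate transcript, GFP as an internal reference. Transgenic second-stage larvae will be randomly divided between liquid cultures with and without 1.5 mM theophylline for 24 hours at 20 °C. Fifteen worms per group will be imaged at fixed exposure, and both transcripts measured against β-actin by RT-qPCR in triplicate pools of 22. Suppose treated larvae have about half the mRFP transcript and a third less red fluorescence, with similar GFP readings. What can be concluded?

If this experiment were to mislead you, the likeliest weak point is that adding theophylline both switches the ribozyme and exposes the worm to a drug. At 1.5 mM it could inhibit phosphodiesterases, stress the larvae or slow development, and you have no treated group lacking an active ribozyme. To explain your result, though, it would have to halve mRFP RNA relative to actin while sparing GFP expressed from the same plasmid in the same animals. General suppression of transcription, translation or transgene expression should lower both reporters, and optical quenching would not remove RNA. A selective effect on the mRFP promoter or transcript remains possible, particularly if the reporters use different promoters, but nothing here suggests one large enough.

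Injected larvae are also mosaic and vary in plasmid load, so one group could simply carry less reporter. Random allocation makes that unlikely, and a copy-number imbalance large enough to halve mRFP should show in the linked GFP. The smaller fall in fluorescence is no cause for concern either, because mRFP made before treatment persists after its message is lost.

The remaining blind spot is the molecular mechanism. A ribozyme binds its target by base pairing, so some silencing could be antisense action. That would itself have to depend on theophylline, since both groups carry the construct, which makes the designed cleavage the simpler explanation.

You can conclude that theophylline selectively knocks down mRFP in these larvae, by about half at the RNA level and a third in fluorescence within 24 hours, most likely by activating the ribozyme. Those figures are relative to untreated transgenic worms, so they leave out any leaky silencing without drug. A catalytically inactive ribozyme, tested with and without theophylline, would let you attribute the effect specifically to cleavage, but the evidence for partial, drug-controlled silencing stands.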